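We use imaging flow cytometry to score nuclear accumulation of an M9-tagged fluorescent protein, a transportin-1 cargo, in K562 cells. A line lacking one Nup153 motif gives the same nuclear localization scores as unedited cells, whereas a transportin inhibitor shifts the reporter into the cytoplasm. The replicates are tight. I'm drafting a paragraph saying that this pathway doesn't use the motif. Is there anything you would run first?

I would repeat the comparison with transportin-1 made scarce. It shuttles repeatedly, so a generous supply could keep your reporter nuclear even if the mutation hampers each round trip. Neither tight replicates nor a strong inhibitor block tests for that cushion.

Set up graded knockdown and select the lowest transportin level at which unedited cells still accumulate reporter normally. Determine this empirically, since the approach has only narrow support from yeast peroxisomes. Use immunoblots to match the remaining protein in both lines. Then run each line at full and reduced transportin, including a classical NLS reporter as an independent cargo.

Look for M9 scores that separate only after knockdown while the classical reporter stays normal. That would establish a requirement for the motif under limiting transportin. If both reporters shift, suspect a broader pore defect.

Knockdown alone cannot tell weak entry from failed return, so also stain transportin in untreated cells. Buildup in mutant nuclei or at their rims would suggest trapping. For now, write that you detected no defect at endogenous transportin levels.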